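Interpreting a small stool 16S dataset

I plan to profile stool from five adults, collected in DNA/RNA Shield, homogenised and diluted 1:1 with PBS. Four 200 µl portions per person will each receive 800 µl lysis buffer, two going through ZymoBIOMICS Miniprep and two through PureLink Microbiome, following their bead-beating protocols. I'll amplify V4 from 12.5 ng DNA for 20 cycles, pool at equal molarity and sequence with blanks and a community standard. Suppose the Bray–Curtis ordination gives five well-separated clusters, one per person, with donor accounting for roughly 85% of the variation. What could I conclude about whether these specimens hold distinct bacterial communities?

I find it useful to follow one bacterium from the stool into the tube. As Shield penetrates the homogenised specimen, its proteins denature and its metabolism stops. A fragile cell releases its DNA, while a tough one may remain as a dead shell with its genome inside. Then PBS arrives, and the portion waits its turn. Could diluting the preservative allow growth or DNA decay? Dead cells won't recover, the nucleases have largely been inactivated, and lysis buffer follows. To invent five clusters, that wait would have to cause large, donor-specific changes, which I find implausible during ordinary bench handling. The DNA should still represent what was collected.

Next the cell meets the beads. A Bacteroides cell gives up its DNA easily, whereas a thick-walled Gram-positive cell may open more readily in one kit than the other. That can shift relative abundances, but every donor goes through both kits. If this bias rivalled the differences between specimens, I would see portions separating strongly by kit. Instead they group by person, leaving only about 15% of the variation for kit effects and everything else. The released DNA then meets the same primers and a modest twenty cycles, which would not turn identical communities into five different ones.

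I also notice that my bacterium's neighbours in all four portions came from one homogenate. Tight clusters therefore reflect technical repeatability, and the 85% would probably fall if different days were sampled. That limits how far I can generalise, but it suits a question about these particular specimens.

Provided the blanks and standard behave as expected, I would conclude that the five specimens hold distinct bacterial communities, in terms of V4 relative abundances, and that their differences substantially exceed those introduced by extraction kit or subsampling. The 85% describes this dataset, and stability within each person would need sampling over time.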